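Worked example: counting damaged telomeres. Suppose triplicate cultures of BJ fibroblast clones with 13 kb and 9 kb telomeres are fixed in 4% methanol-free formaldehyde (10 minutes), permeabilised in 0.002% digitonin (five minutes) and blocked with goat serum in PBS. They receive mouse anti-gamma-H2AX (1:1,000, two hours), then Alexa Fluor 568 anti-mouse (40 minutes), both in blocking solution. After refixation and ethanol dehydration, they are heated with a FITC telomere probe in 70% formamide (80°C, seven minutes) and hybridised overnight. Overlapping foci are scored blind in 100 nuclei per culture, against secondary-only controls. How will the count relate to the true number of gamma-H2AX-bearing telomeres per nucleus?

An overlap is counted only if both the antibodies and the telomere probe reach the same site inside the nucleus. Standard gamma-H2AX staining secures that access with Triton X-100 or methanol. Digitonin works differently, binding cholesterol to open cholesterol-rich membranes, which suits cytoplasmic antigens. The nuclear envelope is poor in cholesterol, and 0.002%, or 20 µg/ml, for five minutes is the kind of treatment used to open the plasma membrane while leaving the nucleus sealed.

Nothing before antibody staining is likely to overcome that barrier. Brief methanol-free formaldehyde extracts little lipid, the blocking solution contains no detergent, and IgG, at about 150 kDa, is too large to diffuse through nuclear pores. The loss should therefore affect nearly all interphase nuclei, with staining largely confined to mitotic cells or occasional ruptured nuclei.

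Ethanol and hot formamide subsequently open the nucleus, but the antibodies have already been washed away. The telomere probe can then give convincing spots, making the preparation look successful. Secondary-only controls will be blank as expected and cannot reveal the failure. Loss of antibody signal during heating is a lesser concern, since refixation normally preserves it adequately.

The count will be near zero in both the 13 kb and 9 kb clones, missing most gamma-H2AX-bearing telomeres and concealing any real difference. Permeabilisation should instead use about 0.2 to 0.5% Triton X-100 for ten minutes before blocking, with irradiated cells carried through the whole procedure to confirm that nuclear gamma-H2AX foci are detected.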